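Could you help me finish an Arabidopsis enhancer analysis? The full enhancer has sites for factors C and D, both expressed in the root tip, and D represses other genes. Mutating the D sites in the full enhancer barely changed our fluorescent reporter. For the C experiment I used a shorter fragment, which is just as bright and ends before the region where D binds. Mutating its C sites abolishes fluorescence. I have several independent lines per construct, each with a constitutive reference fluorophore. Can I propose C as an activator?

A quick activator call would be wrong if the C sites merely protected the enhancer from D. That can happen when both factors can bind the same reporter in the same cells, and it is tested by removing both sets of sites to see whether expression returns. Your short fragment already lacks the region D binds, yet it still needs its C sites. Repression through that region cannot explain the loss, so you can proceed with the standard analysis and the lines you have.

1. Confirm that the C substitutions spare overlapping motifs.
2. Image intact and mutant short-fragment lines at the same age and microscope settings.
3. Subtract background and divide reporter fluorescence by reference fluorescence in the same root region.
4. Average the roots within each line, then compare constructs using independent lines as replicates, since insertion position affects brightness.

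If the loss is consistent, report that the fragment requires these sites and propose C as its likely activator. Binding evidence would strengthen the assignment to that particular protein.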